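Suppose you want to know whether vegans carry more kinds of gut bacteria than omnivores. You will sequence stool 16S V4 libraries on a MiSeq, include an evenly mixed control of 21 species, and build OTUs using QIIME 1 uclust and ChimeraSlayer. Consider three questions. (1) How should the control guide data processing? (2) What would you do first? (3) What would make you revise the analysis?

(1) The usual approach raises the abundance cutoff until 21 OTUs remain, but severe cutoffs can erase true control members and halve stool richness.

(2) Discard OTUs with fewer than three reads, then those below 0.005% of all reads. Check that every control species survives, along with credible sequences recurring in replicate stool libraries.

(3) A control still several times too rich points mainly to the pipeline. Screen its extras for chimeras and contaminants, and move to UPARSE, mothur or a denoiser before comparing diets.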